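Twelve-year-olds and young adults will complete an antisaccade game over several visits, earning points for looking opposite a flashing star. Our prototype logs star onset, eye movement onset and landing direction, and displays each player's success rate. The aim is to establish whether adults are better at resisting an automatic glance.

A quick comparison of success rates could credit adults with stronger resistance when they merely wait longer or lapse less. We will instead make fixation offset the command to move, present the star 0–350 ms later, and require movement within 450 ms of offset. Retaining fast responses, we will chart each player's accuracy against star-to-saccade time. We will compare recovery to 75% and the below-chance dip, taking lapses solely from each age's plateau and extending the deadline if none appears. Because findings differ among labs, experimenters must check for the expected dip near 100 ms during piloting.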